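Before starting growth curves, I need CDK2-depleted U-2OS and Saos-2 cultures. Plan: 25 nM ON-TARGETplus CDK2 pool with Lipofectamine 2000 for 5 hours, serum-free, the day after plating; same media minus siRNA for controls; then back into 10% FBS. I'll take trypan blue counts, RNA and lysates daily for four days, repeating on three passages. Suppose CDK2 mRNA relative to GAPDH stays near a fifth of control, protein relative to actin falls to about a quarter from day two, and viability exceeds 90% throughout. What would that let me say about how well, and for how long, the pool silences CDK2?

Lipofectamine does more than deliver RNA: it can stress cells and slow cycling, and CDK2 expression depends partly on growth state. Five hours without serum adds a smaller, temporary stress, which your controls share. If "minus siRNA" means they still receive lipid, most of that is matched too, although empty lipid is not quite the same as an RNA complex. To explain your result, nonspecific stress would have to cut CDK2 mRNA fivefold for four days in both lines, including p53- and RB-deficient Saos-2. That is unlikely in viable cultures returned to serum.

The washes and trypsinization also select what you measure. Dead cells float away, so trypan blue on the adherent fraction can flatter viability. This would not undo the knockdown measured in the remaining cells, but pool the floaters with them if you want the 90% to describe the whole culture.

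GAPDH and actin can shift as control wells become crowded. They would need to differ severalfold between groups to create this result, which would be obvious at equal RNA and protein input. Their agreement across two different assays is reassuring.

You could therefore say that the pool lowers CDK2 mRNA by about 80% from day one through day four, and protein by about 75% from day two through day four, relative to time-matched controls and without substantial loss of viability. The lag is what you would expect as existing protein turns over and is diluted. Four days is a minimum duration, since you have not seen recovery, and these are population averages that do not establish complete loss of kinase activity. Days two to four are your validated window. For the growth curves, add a non-targeting pool with lipid, confirm any phenotype with individual siRNAs or rescue, and blot again if you run longer.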